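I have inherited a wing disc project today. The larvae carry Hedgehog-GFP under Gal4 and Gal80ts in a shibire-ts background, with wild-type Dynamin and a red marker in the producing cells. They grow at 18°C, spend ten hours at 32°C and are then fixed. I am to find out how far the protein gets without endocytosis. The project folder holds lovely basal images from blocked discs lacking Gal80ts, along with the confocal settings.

The natural first move is to reload those settings and image basally. But discs without Gal80ts had built a gradient before the block, so their basal outlines could be redistributed old protein or simply a larger dose. Mine start expressing as the block begins. I should expect puncta, mostly apical with some basolateral, and no basal buildup. Basal planes would miss much of my signal.

I will therefore take full-depth stacks, lumen included, at 0.5 µm steps, and pick display planes from XZ views, watching for expressing peripodial cells. I need uninduced, unblocked and constitutive discs alongside. The uninduced ones will set my intensity and size cutoffs, starting at 0.03 µm³.

For each punctum I will measure the shortest 3D distance to the red source, normalize binned counts within each disc, and compare per-disc medians and 90th percentiles. Phalloidin and Patched will test the block: nearly all puncta should be at cell surfaces.

The apical bias is only qualitative, so my stacks must confirm it. Continuous basal labelling would send me looking for leaky expression at 18°C.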